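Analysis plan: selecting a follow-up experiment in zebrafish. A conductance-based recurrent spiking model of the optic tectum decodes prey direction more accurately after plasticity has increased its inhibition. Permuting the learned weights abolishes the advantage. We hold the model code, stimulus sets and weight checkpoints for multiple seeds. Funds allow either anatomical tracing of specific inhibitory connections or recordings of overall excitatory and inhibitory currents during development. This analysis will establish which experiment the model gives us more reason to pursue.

The choice will rest on a never-trained network with the trained balance. Permutation cannot justify tracing, because separating inhibition from the drive it offsets may disrupt a circuit whose improvement needed no specific wiring.

At the first and last checkpoints we will calculate

g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|),

where G denotes mean peak conductance, τ decay time, and V_I and V_E reversal potentials. Controls will be sampled from the pre-learning distribution, have inhibition multiplied by g_last/g_first, and receive identical stimuli with weights frozen. Any further tuning of g will aim solely to reproduce the trained firing rates, irregularity, correlations and principal component spectrum.

After refitting readouts, we will estimate F = (trained − control)/(trained − initial) on reserved trials, with intervals across seeds. Because evidence that balance recovers nearly all the gain is limited to an easy task, we will also test closely spaced directions.

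Values near zero at both difficulties will favour current recordings. A reliable trained advantage under comparable dynamics will favour tracing.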